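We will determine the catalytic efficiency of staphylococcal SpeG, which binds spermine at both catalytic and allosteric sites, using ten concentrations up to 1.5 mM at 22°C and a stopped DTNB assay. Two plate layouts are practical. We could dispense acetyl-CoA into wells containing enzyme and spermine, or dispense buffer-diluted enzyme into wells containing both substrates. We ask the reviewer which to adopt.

These layouts give the same final mixture but different enzyme histories. Where a substrate also reshapes its enzyme, a brief assay can reflect the state in which the protein arrived. Spermine probably primes SpeG through changes in a loop and in oligomerisation. The second layout could understate efficiency by about three orders of magnitude, although handling may not account for all of that. It can also give sigmoidal spermine curves that primed enzyme lacks.

Adopt the first layout, and extend it so that spermine is present in every dilution. Use 4 mM in the 100 µg/mL stock and 0.4 mM in the 40× working stock, which adds 10 µM to each reaction. Pre-incubate at twice each final concentration until longer waits no longer change the rate. Then start with an equal volume of 2 mM acetyl-CoA, and state this order in the proposal.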